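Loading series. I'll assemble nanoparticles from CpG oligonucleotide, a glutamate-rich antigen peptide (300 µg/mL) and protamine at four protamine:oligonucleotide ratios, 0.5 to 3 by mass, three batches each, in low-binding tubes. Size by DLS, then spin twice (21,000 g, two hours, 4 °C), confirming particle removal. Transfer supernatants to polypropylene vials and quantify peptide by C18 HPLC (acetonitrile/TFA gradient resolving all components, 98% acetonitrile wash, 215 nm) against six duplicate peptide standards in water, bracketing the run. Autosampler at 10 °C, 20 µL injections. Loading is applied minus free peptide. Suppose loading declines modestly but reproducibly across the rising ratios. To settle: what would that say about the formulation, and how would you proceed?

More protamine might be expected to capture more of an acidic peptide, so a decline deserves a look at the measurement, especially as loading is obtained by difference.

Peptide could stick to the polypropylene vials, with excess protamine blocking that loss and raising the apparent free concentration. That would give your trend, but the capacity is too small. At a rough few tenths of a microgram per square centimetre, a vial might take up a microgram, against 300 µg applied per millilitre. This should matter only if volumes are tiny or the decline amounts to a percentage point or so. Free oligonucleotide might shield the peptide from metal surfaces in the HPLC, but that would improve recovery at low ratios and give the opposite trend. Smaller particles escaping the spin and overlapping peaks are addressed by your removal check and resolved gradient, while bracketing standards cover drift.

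But does injected peptide reach the detector equally well with and without protamine? A column offers far more surface than a vial, and a glutamate-rich peptide, largely protonated in TFA, may partly stay behind and emerge in a later injection. The wash is no guarantee, since nearly pure acetonitrile can be a poor solvent for it. Protamine interacts with this peptide and could reduce that loss. Your standards contain none, while leftover protamine probably rises with the ratio. Improving recovery would then look like falling loading in every batch, even with bracketing standards that agree.

I would conclude nothing about the formulation yet. Remeasure with protamine added to every standard and supernatant, after particle removal so that binding is undisturbed. About 75 µg/mL is a starting point, provided the mixtures stay clear and more protamine no longer raises the peak. Follow the highest standard with a protamine-only blank to confirm negligible carry-over, and interpret the decline only if it survives.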